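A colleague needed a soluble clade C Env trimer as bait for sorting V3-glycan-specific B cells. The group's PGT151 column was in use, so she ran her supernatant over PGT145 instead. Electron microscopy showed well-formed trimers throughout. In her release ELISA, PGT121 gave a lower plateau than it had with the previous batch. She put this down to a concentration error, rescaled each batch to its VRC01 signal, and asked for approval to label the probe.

The rescaling should be undone, because it assumes that VRC01 binding is independent of the column. Env is a mixture of glycoforms, and an antibody that prefers some of them also selects the glycans they carry far from its footprint. Apex selection can reduce both VRC01 and PGT121 binding while the micrographs stay perfect. Dividing one signal by the other could therefore conceal a real loss of the epitope she needs.

Before labeling, she should purify portions of a single supernatant on PGT145, PGT151 and a less selective reference such as 2G12, with the same size-exclusion step for each. She should then capture equal amounts for surface plasmon resonance and test all the main epitope clusters. Binding level must be read separately from dissociation, since PGT121 can hold on very tightly to a preparation that offers it fewer sites. Any differences should be checked against site-specific glycan mass spectrometry.

The bait should come from whichever column best retains V3-glycan binding. Evidence that PGT145 lowers it is limited to one genotype, so her own measurements must decide.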